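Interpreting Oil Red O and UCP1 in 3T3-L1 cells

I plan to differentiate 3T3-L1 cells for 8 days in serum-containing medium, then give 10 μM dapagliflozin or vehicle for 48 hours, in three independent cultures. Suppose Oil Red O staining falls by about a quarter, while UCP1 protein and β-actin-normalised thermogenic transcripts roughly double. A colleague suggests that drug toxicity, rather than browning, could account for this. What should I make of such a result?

I'll start with what these methods assume. Oil Red O was developed for showing fat in tissue sections, where the cells stay in place and can be seen. Using it to compare whole wells assumes that similar numbers of cells survive treatment and washing. Mature 3T3-L1 adipocytes are buoyant and can detach, so losing a quarter of the fat-laden cells could explain the staining. At ten days, though, these cultures are normally still well attached, and both groups get the same handling. The drug itself would have to cause the loss.

Is that likely? Although 10 μM dapagliflozin is well above free therapeutic concentrations, it is generally tolerated by cultured cells, and serum will bind some of it. I wouldn't expect 48 hours to kill anything like a quarter of an established adipocyte layer, and such a loss should be visible under the microscope.

Next I consider β-actin normalisation, which works best in uniform cell populations with a stable cytoskeleton. Actin does fall during adipogenesis, but my cultures are equally differentiated before dosing. It would have to halve to produce the apparent doubling of transcripts, and that still wouldn't readily explain the extra UCP1 protein. Selective loss of adipocytes would leave relatively more actin-rich undifferentiated cells, pushing normalised UCP1 down. Injury also tends to suppress adipocyte genes, so it fits poorly with a coordinated thermogenic rise.

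I would therefore read the result as a modest browning-like shift with reduced lipid storage, and regard toxicity as an unlikely explanation. Nuclear counts and LDH release in parallel wells would answer my colleague cheaply. I would want oxygen consumption measurements before claiming that the cells actually burn more fuel through uncoupling.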